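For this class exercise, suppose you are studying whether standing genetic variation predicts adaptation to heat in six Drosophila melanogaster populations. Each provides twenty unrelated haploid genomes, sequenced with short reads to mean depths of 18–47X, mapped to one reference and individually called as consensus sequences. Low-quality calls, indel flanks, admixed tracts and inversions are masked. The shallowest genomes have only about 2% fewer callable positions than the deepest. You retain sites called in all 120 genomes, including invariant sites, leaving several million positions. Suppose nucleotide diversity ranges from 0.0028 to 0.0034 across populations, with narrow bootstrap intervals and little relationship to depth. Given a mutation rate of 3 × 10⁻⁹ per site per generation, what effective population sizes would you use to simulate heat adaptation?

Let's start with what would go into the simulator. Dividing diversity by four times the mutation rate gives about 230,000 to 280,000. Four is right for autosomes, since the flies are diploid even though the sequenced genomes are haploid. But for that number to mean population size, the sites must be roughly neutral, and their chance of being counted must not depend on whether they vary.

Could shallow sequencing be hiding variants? Diversity barely tracks depth, but we've only looked at sites where every genome, including the shallowest, gave a good call. Which sites fail that test? Reads carrying several differences from the reference are harder to map, and losing them matters most when there are few to begin with. One such failure among 120 genomes deletes the position for everybody. So the rule could flatten the depth trend simply by throwing away variable sequence, leaving all six populations reading low.

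Wouldn't the 2% figure limit the damage? It only compares totals. Genomes fail in different places, and those losses accumulate in the intersection. Narrow bootstrap intervals just tell us that we've measured the remainder precisely.

So I wouldn't adopt 230,000 to 280,000. I expect larger values, though these data give no correction factor. I'd keep the individual masks and count differences over all positions called in each pair, invariant ones included. Because that may let the depth effect back in, I'd plot distance to the reference against depth within populations, find where it levels off, and use the genomes above that depth. Shallower ones would enter only comparisons with similarly shallow genomes. Then I'd divide each population's new diversity by 1.2 × 10⁻⁸ and use that approximate long-term size to generate its standing variation.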